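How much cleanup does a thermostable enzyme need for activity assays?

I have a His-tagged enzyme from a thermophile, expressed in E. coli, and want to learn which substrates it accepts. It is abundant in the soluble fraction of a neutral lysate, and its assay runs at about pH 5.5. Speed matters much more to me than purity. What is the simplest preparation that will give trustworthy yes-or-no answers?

The usual shortcut is to heat the lysate and spin out host proteins, but that only establishes solubility at the pH of heating. The surviving enzyme may largely precipitate in acidic buffer, turning real substrates into apparent negatives. Subtle heat damage or aggregation with leftover host material might be responsible, though neither is proven.

A quick unheated alternative is to capture the enzyme on a little cobalt or nickel resin, wash at neutral pH and elute in a small volume at pH 7.4. Use 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. If the enzyme needs chelatable metals, use about 240 mM imidazole and desalt. Lower the pH only when setting up reactions, and measure it afterwards.

Whichever route you take, keep a sample at the assay's pH, concentration and temperature for its full duration. Centrifuge it, examine both fractions by SDS-PAGE and verify activity on a known substrate. The warning rests on a single archaeal reductase, so heating remains reasonable for another enzyme that passes this test.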